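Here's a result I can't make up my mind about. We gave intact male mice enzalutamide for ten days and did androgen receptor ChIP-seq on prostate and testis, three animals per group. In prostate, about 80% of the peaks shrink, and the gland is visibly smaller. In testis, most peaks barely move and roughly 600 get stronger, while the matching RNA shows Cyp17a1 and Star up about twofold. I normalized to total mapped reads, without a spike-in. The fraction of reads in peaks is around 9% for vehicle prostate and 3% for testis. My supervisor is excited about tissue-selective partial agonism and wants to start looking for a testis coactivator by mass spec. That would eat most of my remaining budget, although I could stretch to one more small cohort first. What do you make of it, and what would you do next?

I'd hold off on mass spec, because hormonal feedback is much likelier than partial agonism. Enzalutamide blocks androgen negative feedback, raising LH, which induces Star and Cyp17a1. Testicular testosterone, already far above serum levels, then rises further and can outcompete the drug locally while the prostate stays blocked. Hormones don't rise with every drug or schedule, so check that they do in your mice.

The 600 peaks could reflect that extra androgen, but some may be noise or scaling artifacts, given 3% of reads in peaks and no spike-in.

Start with what you have:

- Measure LH and testosterone in any stored serum, and testosterone in leftover testis. LH is pulsatile, so three normal values wouldn't exclude feedback.
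- Check that the gains appear in every animal and survive FDR control and normalization to background bins.
- Look at Rhox5, a direct Sertoli cell target that reports receptor activity better than steroidogenic genes do.

Then spend the small cohort on vehicle and enzalutamide, each with and without a GnRH antagonist such as degarelix, using about five mice per group for ten days. Take small tail bleeds for LH before dosing, early in treatment and at harvest, since one time point can miss a rise. Confirm hormone suppression, and run RT-qPCR plus ChIP-qPCR at a few gained sites with spike-in chromatin. Fix some testis too, since suppression changes its cell composition.

If enzalutamide's effect disappears with LH suppressed, feedback is your answer. If it still raises binding and direct target expression over degarelix alone, your supervisor has a good case for the mass spec.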